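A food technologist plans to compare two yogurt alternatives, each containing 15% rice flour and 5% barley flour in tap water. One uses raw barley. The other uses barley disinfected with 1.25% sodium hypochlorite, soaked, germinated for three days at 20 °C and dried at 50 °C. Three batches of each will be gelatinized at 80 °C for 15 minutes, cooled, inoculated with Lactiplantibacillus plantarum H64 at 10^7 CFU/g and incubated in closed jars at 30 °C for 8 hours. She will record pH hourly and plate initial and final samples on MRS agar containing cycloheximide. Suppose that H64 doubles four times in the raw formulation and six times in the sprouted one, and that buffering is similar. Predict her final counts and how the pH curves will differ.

Germination can multiply the grain's own microbes, but 80 °C for 15 minutes kills nearly all vegetative cells, and surviving spores should contribute little against 10^7 CFU/g of starter in eight hours. Counts and acidification therefore essentially reflect H64.

Four doublings give a 16-fold increase and six give a 64-fold increase. With similar buffering, the faster-growing population's extra lactic acid will lower pH sooner.

She should find about **1.6 × 10^8 CFU/g with raw barley** and **6.4 × 10^8 CFU/g with sprouted barley**, a difference of 0.6 log. Both pH curves should fall slowly at first, with the sprouted curve then dropping earlier and more steeply and finishing lower.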